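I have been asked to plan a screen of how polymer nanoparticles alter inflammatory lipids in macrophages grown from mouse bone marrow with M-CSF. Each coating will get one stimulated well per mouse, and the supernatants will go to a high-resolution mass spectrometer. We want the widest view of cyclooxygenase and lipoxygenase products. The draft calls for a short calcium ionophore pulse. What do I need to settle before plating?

The stimulus comes first, because a better detector cannot recover lipids the cells never made. In M-CSF-derived C57BL/6J macrophages, 15 minutes of 2.5 µM A23187 gives substantially less total product than 3 hours of 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium. That could reflect bacterial factors, the extra time or a poorly chosen ionophore dose. With one well per coating, conditioned medium is my starting choice.

Labs disagree on this ranking, so I need a pilot without particles. I will divide cells from at least three mice of one sex between both stimuli, each at 15 minutes and 3 hours, with matching vehicles and cell-free blanks. The vehicle for conditioned medium is 1% uninoculated broth, and one batch must cover the whole screen. I will measure viability, stop the supernatants in two volumes of ice-cold methanol with deuterated standards, and extract on C18.

If ionophore's best blank-corrected yield of our targets equals or exceeds the best from conditioned medium, with viable cells, I will keep it. Otherwise the screen gets conditioned medium for 3 hours.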